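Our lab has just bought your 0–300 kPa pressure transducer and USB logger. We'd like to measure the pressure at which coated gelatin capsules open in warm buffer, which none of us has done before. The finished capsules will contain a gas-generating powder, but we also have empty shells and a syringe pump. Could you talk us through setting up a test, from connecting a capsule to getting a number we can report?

Start with empty coated shells, pressurised with air from your syringe pump, to establish a repeatable method.

- Epoxy a blunt needle into the capsule, away from the intended opening site. Seal the cap joint as in the finished product and allow a full cure.
- Join the needle, syringe and transducer with a tee and short, stiff tubing, keeping the transducer dry above the bath.
- Zero to atmosphere. With a plug replacing the capsule, check that the line holds 150 kPa for a minute.
- Immerse the capsule at a fixed, shallow depth in 37 °C buffer, behind a splash shield. Soak for a set time, say five minutes.
- Log at 10 Hz or faster if available, and try 5 mL/min from a 20 mL Luer lock syringe. Stop by 250 kPa to protect the sensor.

Opening pressure is the peak just before the sudden drop and bubbles. Film each run so you can identify and exclude glue leaks. Report the mean gauge pressure and standard deviation for about ten capsules, with opening time, failure site, buffer, temperature, soak and pump rate.

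Exposed gelatin softens as it wets, so a slower pressure rise tends to open it later and at a lower pressure. Measure filled capsules before quoting a figure for the finished product, and match your soak to their opening time when comparing with empty shells. For filled capsules, close off the pump and minimise tubing volume, since extra air space slows the pressure rise.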